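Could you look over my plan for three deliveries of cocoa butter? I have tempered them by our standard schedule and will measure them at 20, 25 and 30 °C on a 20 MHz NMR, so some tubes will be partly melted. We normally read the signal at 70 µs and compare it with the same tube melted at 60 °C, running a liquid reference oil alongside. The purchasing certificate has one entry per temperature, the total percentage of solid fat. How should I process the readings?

A hasty calculation would understate the solids by comparing the cool and molten readings directly. Liquid fat gives less signal when hot, and your reference oil corrects for that.

A deeper problem arises when the early decay is divided among crystal forms using one function each. Signal from β/β′ that its function misses can then be credited to α. Your certificate asks only for total solids, and by 70 µs the crystal signal has essentially gone. You assign nothing to a polymorph, so your usual indirect method is right.

1. Equilibrate sample and reference tubes at each temperature for your standard time, and read them at 70 µs.
2. Melt the samples completely at 60 °C and read all tubes again, with unchanged gain and a recycle delay long enough for full recovery.
3. Calculate c = reference(60 °C)/reference(test temperature).
4. Calculate solids (%) = 100 × [1 − c × sample(test temperature)/sample(60 °C)].

Average replicate tubes and state the tempering schedule on the certificate, because thermal history changes how much fat crystallises.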